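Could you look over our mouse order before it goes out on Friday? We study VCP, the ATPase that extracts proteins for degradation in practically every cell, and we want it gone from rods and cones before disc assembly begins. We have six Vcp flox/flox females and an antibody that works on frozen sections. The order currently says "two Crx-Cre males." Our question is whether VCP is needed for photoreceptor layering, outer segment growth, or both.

Change the order to read "219-kb BAC-Crx-Cre," and have the supplier confirm that construct. The shorter name also covers a 12-kb promoter transgene that would strip VCP from the pigment epithelium and some brain regions. You could then get whorled retinas in failing pups and answer "both," even if photoreceptors need VCP only for their outer segments. Electroretinograms would not alert you, because either defect can ruin the response.

When the males arrive, use a tdTomato reporter cross to establish that recombination includes photoreceptors and excludes pigment epithelium, noting any bipolar labeling. This check is worthwhile because the driver advice comes from very few genes.

Meanwhile, breed Cre-positive flox/+ offspring back to flox/flox mice. With unlinked loci, one pup in four will be a knockout. Verify VCP loss with your antibody on sections, then compare knockouts with Cre-negative littermates at postnatal day 9, using histology for layering and electron microscopy for discs. Orderly layers without discs, in normally growing pups, would point to a requirement in outer segment formation.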